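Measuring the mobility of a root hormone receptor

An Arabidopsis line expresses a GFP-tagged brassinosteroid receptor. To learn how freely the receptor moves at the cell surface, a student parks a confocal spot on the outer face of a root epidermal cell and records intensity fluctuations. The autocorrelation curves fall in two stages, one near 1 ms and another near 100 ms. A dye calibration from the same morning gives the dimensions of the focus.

Because the earlier stage is too quick for lateral membrane diffusion, it is easily mistaken for GFP blinking. Yet the focus is about 2 µm long and also collects light from receptor on internal membranes. Treating their movement as blinking exaggerates the dark fraction and assigns internal molecules to the surface.

Fit both locations explicitly:

G(τ) = (1/N)·P·[(1 − f)·M + f·C] + G∞

Here M = 1/(1 + τ/τslow) describes the surface, C = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))] describes the interior, and P = 1 − T + T·exp(−τ/τT) describes photophysics. N is the apparent particle number, f the fast amplitude fraction, and G∞ the offset. Fix the axial ratio s by calibration, start τT at 5–10 µs, and keep it well below τfast. With lateral radius w₀, surface mobility is w₀²/(4τslow).

Support for this interpretation comes from adrenergic receptors in cultured cells, so test it in roots. Double the pinhole diameter and record again. A diffusion time will lengthen. If τfast stays put, model it as photophysics instead.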